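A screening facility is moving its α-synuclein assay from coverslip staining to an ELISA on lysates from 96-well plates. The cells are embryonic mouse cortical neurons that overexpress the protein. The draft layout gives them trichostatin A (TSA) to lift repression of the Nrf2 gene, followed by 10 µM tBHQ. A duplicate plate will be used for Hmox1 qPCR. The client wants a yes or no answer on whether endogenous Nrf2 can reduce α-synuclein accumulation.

**Question 1. If Hmox1 rises and the ELISA signal stays level, can the facility answer no?**

It cannot, because TSA plus tBHQ can produce that pattern even though Nrf2 is able to lower α-synuclein. Neurons are poorly defended against oxidants. At around 10 µM, tBHQ switches on the stress gene Jun independently of Nrf2 and starts to kill them. Oxidative stress favours α-synuclein aggregation and may offset the benefit, although that link is unproven. All of this happens before lysis, so changing the detector does nothing to remove it.

**Question 2. What should be done before the layout is fixed?**

The facility should find the activator that stresses neurons least for a given amount of Nrf2 activity. It should treat astrocytes and astrocyte-free neurons on separate plates for 8 hours, using tBHQ at 1, 10 and 50 µM and CDDO-TFEA at 5, 50 and 250 nM. Srxn1 qPCR in the astrocytes reports activation, which repressed neurons cannot show. Jun qPCR in the neurons reports stress, and sister wells give survival at 24–48 hours.

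Doses with equal Srxn1 induction are then compared, and an effective one that neither raises Jun nor kills cells goes forward. Expect this to favour CDDO-TFEA, which at 250 nM activates about as strongly as 50 µM tBHQ. It is also an electrophile, so its safe range must be confirmed in these plates.

**Question 3. What would justify answering yes?**

Neurons should receive 1 µM TSA for 8 hours and then the selected activator for 24 hours, alongside vehicle, single-drug and Nrf2-knockout controls. TSA should raise Nrf2 mRNA, and the pair should induce Hmox1 and Nqo1. The answer is yes if α-synuclein, normalised to total protein, falls only with the pair and only in wild-type neurons. Fibril-seeded cultures can then confirm that aggregates also decline.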